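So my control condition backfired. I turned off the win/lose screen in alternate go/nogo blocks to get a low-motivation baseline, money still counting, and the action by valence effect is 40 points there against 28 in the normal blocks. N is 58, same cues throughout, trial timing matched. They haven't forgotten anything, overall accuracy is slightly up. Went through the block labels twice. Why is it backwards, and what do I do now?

Your labels are probably fine. Withholding feedback in alternate blocks can increase the measured bias even as accuracy improves, because pressing falls mainly for loss cues. Most likely you removed information and left motivation intact. The money still counts and the cues still signal winning or losing, so their Pavlovian pull remains.

Plot the four conditions separately, aligned to the block switches. I'd expect worse go-to-avoid, better nogo-to-avoid, steady go-to-win and perhaps slightly better nogo-to-win. The cause is uncertain, so I'd consider three explanations.

1. Instrumental control weakens without feedback. When actions have no visible consequences, people may feel less in control and rely more on cue value. Look for a stronger valence effect that reverses when feedback returns.

2. People simply press less. Removing feedback can make them cautious and reduce the general go bias, which would explain the better accuracy. If go-to-win stays near ceiling while go-to-avoid drops, the interaction can grow in percentage points with no change in the underlying bias. Look for fewer presses overall, and use log odds for the comparison.

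3. Block order contributes, though I doubt it explains everything. If everyone began with feedback, the normal blocks include the earliest trials, before cue values were learned, which lowers both accuracy and bias. Drop the first block and compare each no-feedback block with the average of its neighbours.

The quickest check is one logistic mixed model predicting go responses from valence, required action, feedback and their interactions, with participant random slopes. Let the valence and action effects change over trials too. A surviving valence by feedback interaction fits the first explanation, a general drop in pressing without it supports the second, and a difference that disappears on adding time supports the third. The interaction alone can't establish a mechanism, so also compare learning models in which go bias, Pavlovian weight or both vary by block type.

For a real low-motivation baseline, keep feedback on and vary the stakes, say 1p against 20p, announced before each block. Use separate, counterbalanced cue sets so value doesn't carry over, counterbalance the order, and check effort ratings and reaction times in a small pilot. If the stakes barely register, compare points only with real money. Keep these 58 as a feedback experiment, and if the difference holds, report it as an effect of feedback availability and preregister a replication with ratings of perceived control.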